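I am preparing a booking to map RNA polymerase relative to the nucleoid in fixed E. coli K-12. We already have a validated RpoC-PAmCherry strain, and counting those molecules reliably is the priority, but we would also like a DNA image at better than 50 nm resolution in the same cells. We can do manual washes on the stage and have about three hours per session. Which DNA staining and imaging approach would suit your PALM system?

I'd use PAINT with JF646-Hoechst, added after the PALM acquisition, provided the system has a 640 nm laser alongside 405 and 561 nm. It can resolve the nucleoid below 50 nm, and adding it last protects your counts.

1. Fix with about 2% formaldehyde, quench, and immobilise on poly-L-lysine with fiducials visible in both channels. Permeabilise with 0.1 to 0.5% Triton X-100 (up to 45 to 60 minutes at 0.5%), checking once that this preserves your counts.
2. Record PALM in PBS or 150 mM Tris at pH 8.0, without thiols, which can impair PAmCherry. Ramp the 405 nm laser gradually until activation is exhausted, typically 10 to 20 minutes.
3. Without moving the dish, wash three times into fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 after adding the MEA. This gives brighter flashes than PBS, with similar binding times. Add about 500 pM JF646-Hoechst, wait 10 minutes, and adjust until flashes are well separated.
4. Record 30,000 to 60,000 frames at 30 to 50 ms in HILO, at roughly 1 to 2 kW/cm². Register using the fiducials and check resolution by FRC.

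Budget for two fields per session, each in a fresh well. Include untagged cells to measure false counts, merge repeated blinks, and remember that not all PAmCherry becomes detectable.

Without a red laser, use JF549-Hoechst once PAmCherry is fully bleached. EdU with Alexa Fluor 647 dSTORM suits newly replicated DNA, but copper can damage PAmCherry, so click-label only after PALM.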